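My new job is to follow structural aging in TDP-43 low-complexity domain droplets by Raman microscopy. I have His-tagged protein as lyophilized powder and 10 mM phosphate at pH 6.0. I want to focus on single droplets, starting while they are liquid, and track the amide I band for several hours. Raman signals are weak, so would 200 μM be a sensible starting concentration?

What I need is a liquid droplet large enough to fill the laser focus, and extra powder won't give me that. In this buffer, the domain makes fusing droplets a few micrometers across at 40 μM. At 100 μM they are below a micrometer and don't merge. At 200 μM I would have a clearer tube and still no convincing fusion, which would be a poor start for an aging series.

I must therefore resist topping up a sample that looks thin. I'll put a more dilute one under the microscope first, and go by size and merging.

Could I work at 100 μM anyway? Yeast RNA at a final 20 ng/μL gives fusing droplets there within minutes. However, it wouldn't postpone the start of aggregation, it could add its own Raman bands, and I would be following protein–RNA droplets. My question concerns the protein alone.

I'll prepare 40 μM, confirm fusion after 5 min at 25 °C, and begin collecting spectra from those droplets, counting their age from dissolution.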